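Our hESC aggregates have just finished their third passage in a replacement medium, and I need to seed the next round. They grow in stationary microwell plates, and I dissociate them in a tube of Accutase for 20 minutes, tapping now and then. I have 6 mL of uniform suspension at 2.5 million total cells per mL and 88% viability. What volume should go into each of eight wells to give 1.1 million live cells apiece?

Most people would start by multiplying the count by viability, and that is right here. You have 2.2 million live cells per mL, so dispense 0.5 mL per well, using 4 mL altogether.

Good viability can conceal heavy losses after a medium change when an impeller breaks up aggregates in enzyme. Yours were digested in an unstirred tube, which is already the gentle treatment such a harvest would be checked against. No extra recovery comparison is needed. Mix between wells, top up with your usual seeding medium, and continue.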